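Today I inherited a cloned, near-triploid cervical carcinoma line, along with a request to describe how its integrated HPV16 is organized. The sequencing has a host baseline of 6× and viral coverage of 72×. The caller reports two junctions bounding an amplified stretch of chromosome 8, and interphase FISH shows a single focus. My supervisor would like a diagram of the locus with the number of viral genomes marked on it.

Total copies are ploidy × viral depth / host baseline, so I have 3 × 72 / 6 = 36. Can I draw all 36 alternating with chromosome 8 DNA? That would assume I have found every array. Alternating repeats multiply their junctions, making them easy to detect. An uninterrupted viral tandem has two host junctions whatever its size, and I could easily have missed both. It could also be too close or too faint to give its own focus.

First I'll apply the same formula to the amplified host stretch and subtract the unamplified alleles. A figure well below 36 would hint at additional arrays. A figure near 36 still wouldn't settle it.

The essential job is to split the total by arrangement. I'll blot two digests and probe for HPV16. One enzyme will leave the virus uncut, to reveal episomes. The other will cut it once, giving 7.9 kb from tandems or episomes, and junction bands of predictable size from alternating repeats. Calling the junction bands' share of the signal f, I expect about 36f copies in the alternating array.

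Next comes fiber-FISH on combed DNA, with virus green, flank red and the DNA counterstained. I'll classify every green-bearing fiber until I have about a hundred. Requiring red would throw away exactly what I need to see.

On alternating fibers I'll count green signals. For solid green tracks, one genome is about 4 µm if our calibration is 2 kb/µm. I'll size arrays from the highest counts because of breakage, though the longest may come from a minority of cells. I won't treat fiber fractions as copy fractions.

Finally I'll compare the alternating count with 36f and the flank estimate, all at matched passages to limit drift. Any virus-only array gets drawn separately, with its location unknown. If the diagram is due sooner, its caption will say that an alternating array is supported and further virus-only arrays remain possible.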